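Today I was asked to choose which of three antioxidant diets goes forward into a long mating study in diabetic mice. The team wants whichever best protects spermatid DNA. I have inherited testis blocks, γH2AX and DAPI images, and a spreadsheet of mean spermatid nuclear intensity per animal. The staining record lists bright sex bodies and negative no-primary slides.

I could simply sort the spreadsheet, but that assumes all the fluorescence comes from chromatin. The antibody might also recognize the acrosome pressed against each nucleus. A diet that changed acrosome shape could then win without preventing any breaks. Neither recorded control helps, since both would look the same with a cross-reacting antibody.

I shouldn't assume an artifact either. Support for it is thin, and round spermatids show the pattern in some hands but not others.

So I'll recut the blocks, add peanut agglutinin to the stain, and go through normal testis by stage in single confocal planes. Only where γH2AX follows the acrosome will I subtract its mask, expanded for measured blur, from the DAPI region. Everywhere else, the entire nucleus stays.

I also need step-matched intensities, because steps 9–12 or so have physiological γH2AX. If I mask, I'll see whether the ranking holds with no mask and a wider margin, noting excluded volume and unscorable cells per diet. I'll nominate a diet once another antibody and a comet assay agree.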